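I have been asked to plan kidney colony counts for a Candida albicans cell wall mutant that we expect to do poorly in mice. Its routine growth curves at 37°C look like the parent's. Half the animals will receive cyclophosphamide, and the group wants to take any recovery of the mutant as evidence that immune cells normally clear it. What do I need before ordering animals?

I should compare parent, mutant and complemented strains at 37 and 38°C, and arrange day and night core temperature readings in treated and control mice. Mice approach 38°C nightly, and cyclophosphamide cools them by about 1°C. A Histoplasma glycosylation mutant that grows normally at 37°C barely grows on agar at 38°C, so cooling probably explains its rescue in lungs, although immunosuppression could too. For Candida in kidneys, that is a reason to check. If our mutant alone falters at 38°C, I won't credit immunity on drug rescue alone.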